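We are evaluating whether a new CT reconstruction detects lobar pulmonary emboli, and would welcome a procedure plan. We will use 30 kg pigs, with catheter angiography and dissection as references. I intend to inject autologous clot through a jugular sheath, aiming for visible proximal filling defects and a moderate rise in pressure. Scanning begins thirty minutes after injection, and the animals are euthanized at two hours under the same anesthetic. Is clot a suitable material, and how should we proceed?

Yes, use autologous clot. It disappoints when an obstruction must last for weeks, because the pig breaks it down, and that is when long silk strands are worth using. Your experiment ends at two hours, so large clots will still be present. They also have the CT appearance you want to test.

1. Anesthetize and ventilate the pig under your approved protocol. Hold inspired oxygen steady and keep carbon dioxide normal, since both affect pulmonary vascular tone.
2. Draw blood before giving any heparin. Let it set in sterile tubing until it forms firm cylinders, choosing a bore that suits the target arteries and your delivery sheath.
3. Place a systemic arterial line, a pulmonary artery catheter and a large jugular sheath. Record baseline pressures and cardiac output, and obtain a baseline CT and angiogram.
4. Transfer the clots into saline and clear all air from the syringe. Inject them gently, one at a time, so that they do not fragment and scatter peripherally.
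5. Wait a few minutes after each injection and reassess pressures and output. Stop when angiography shows the lobar defects you need. Stop earlier if output falls or mean systemic pressure approaches 60 mmHg, because an unadapted right ventricle tolerates sudden loading poorly.
6. Scan at thirty minutes, and generate both the standard and new reconstructions from the same raw data.
7. Repeat angiography promptly, since clots can shift, and record the position of each defect.
8. Euthanize at two hours as planned. Open the pulmonary arteries and map the emboli branch by branch.
9. Have readers who are blinded to that map score both reconstructions, then compare their calls with your references.

Report this as acute embolism, since it tells you nothing about organized thrombus or chronic remodeling.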